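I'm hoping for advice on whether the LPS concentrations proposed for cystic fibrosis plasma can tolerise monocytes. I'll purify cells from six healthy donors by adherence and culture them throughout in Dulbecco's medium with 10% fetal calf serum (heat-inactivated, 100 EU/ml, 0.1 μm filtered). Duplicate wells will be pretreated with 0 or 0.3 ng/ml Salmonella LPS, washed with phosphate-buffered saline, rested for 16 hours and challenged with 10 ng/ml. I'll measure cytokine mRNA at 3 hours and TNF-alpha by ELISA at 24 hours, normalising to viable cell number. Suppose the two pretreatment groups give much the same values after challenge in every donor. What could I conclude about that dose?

The comparison depends on the zero-dose cells being unexposed to LPS. Adherence to plastic activates monocytes somewhat, and saline washes remove some cells, but both groups share those effects and viable cell counts account for the losses. The serum is more consequential.

At 100 EU/ml, serum diluted to 10% supplies 10 EU/ml. Using a rough conversion of 10 EU per nanogram, the medium already contains about 1 ng/ml of endotoxin, around three times the test dose. Ordinary heat inactivation does not destroy it, and a 0.1 μm filter does not reliably remove it. Serum also supplies LPS-binding protein and soluble CD14, which help monocytes detect it.

To be negligible, this background would have to lie well below 0.3 ng/ml. Instead, the comparison is roughly 1 versus 1.3 ng/ml, at concentrations capable of inducing tolerance. Washing does not end the exposure, because the resting medium restores it for another 16 hours. Both groups are therefore probably tolerised before challenge, blunting both mRNA and TNF-alpha. Potency varies between endotoxins, but the stated level would have to overstate the activity greatly to rescue the control.

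Similar responses would show only that adding 0.3 ng/ml has little effect on top of that background. They would not show that this dose cannot tolerise monocytes. If 100 EU/ml is merely a certificate limit, the lot needs measuring. Otherwise, the experiment should be repeated with serum and reagents giving less than roughly 0.05 EU/ml in complete medium, including unchallenged wells and a high-dose tolerising control to demonstrate that naive cells respond strongly and can be suppressed.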